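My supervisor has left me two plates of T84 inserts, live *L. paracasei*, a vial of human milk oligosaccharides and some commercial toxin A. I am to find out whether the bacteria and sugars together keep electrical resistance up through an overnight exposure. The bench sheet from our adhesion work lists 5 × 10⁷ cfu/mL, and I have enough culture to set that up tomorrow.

Joint protection in these overnight assays can peak at a small inoculum and disappear above 10⁷ cfu/mL, so the bench dose could give me a false negative. I'll build around 10⁵ instead, running tenfold steps from 10³ to 10⁸, with and without sugars, all challenged. I want the dose where the pair most outperforms its separate effects added together. Good resistance without toxin won't clear a dose, and pH 5 won't disqualify one. Evidence for that starting density is slim, so I'll repeat whichever peak I find.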